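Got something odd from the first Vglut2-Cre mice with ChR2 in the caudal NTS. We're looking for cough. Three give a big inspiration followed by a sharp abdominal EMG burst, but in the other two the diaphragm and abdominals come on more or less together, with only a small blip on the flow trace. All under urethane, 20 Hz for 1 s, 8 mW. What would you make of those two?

My best bet is that those two are giving a non-cough response, with the light driving inspiratory and expiratory pathways at once. Cough needs inspiration followed by expiration, whereas simultaneous diaphragm and abdominal contraction raises abdominal pressure while moving little air, as in straining or retching. Mice can't vomit, but they can make retching-like movements.

The likeliest reason is a difference in expression or fiber position, since Vglut2 labels neurons serving many reflexes in the caudal NTS. Next is excessive recruitment, because 8 mW for a full second could activate neighboring populations and obscure the sequence. Anesthetic depth comes third, as deep urethane can blunt cough.

The quickest check is to align your existing EMG to individual light pulses. Short, fixed-latency responses in both muscles suggest directly driven co-contraction, while slower bursts that build or outlast the train favor a retch-like program. Identical spikes on both channels suggest crosstalk, so reposition the wires. Look at flow just after the burst too, since a closed glottis also gives little flow, but a cough should end in a sharp expiratory peak.

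In the next mice, try 1, 2, 4 and 8 mW, then 5 to 20 Hz and 200 to 500 ms trains, about a minute apart. Film the mouth from the side and log breathing rate and pinch response. If cough emerges with less light, you were over-recruiting. If co-contraction persists at threshold, especially with gaping, suspect targeting. Citric acid or capsaicin aerosol gives you a useful reference pattern, although a negative means little in anesthetized mice.

Compare expression and fiber tips in all five brains relative to obex and area postrema. If the two differ, adopt the coughers' coordinates and reduce the injection to around 30 to 50 nl. If they don't, consider a narrower driver such as Tac1-Cre. For now, score them separately as co-activation, and call the other three cough-like until you've confirmed compression and expulsion.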